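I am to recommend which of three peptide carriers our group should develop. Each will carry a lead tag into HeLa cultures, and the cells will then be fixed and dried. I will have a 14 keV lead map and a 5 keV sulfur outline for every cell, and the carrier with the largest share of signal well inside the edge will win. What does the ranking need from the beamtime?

It needs both maps to describe a cell of the same size. Cells prepared like ours can appear to shrink while being mapped at 5 keV. If I take the outline first, lead on a contracted surface could fall inside the old edge, and I might reward a carrier that merely sticks. So I want lead first, a usable order with no demonstrated advantage over the reverse.

Why would a dry cell contract? Radiation damage is plausible, as equal photon exposure deposits about ten times more dose at 5 keV than at 15 keV. But that explanation is untested, and the cells might simply lose moisture on the stage.

The cause doesn't alter my starting order, but it does affect the next remedy. Since labs get differing results, I'll photograph spare cells on the stage before and after scans at each energy, alongside unexposed neighbours. Shrinkage mainly at 5 keV means shortening that scan. If the neighbours shrink too, I'll equilibrate the samples there and retest.

I'll schedule sulfur last and base the ranking on cells that hold their size.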